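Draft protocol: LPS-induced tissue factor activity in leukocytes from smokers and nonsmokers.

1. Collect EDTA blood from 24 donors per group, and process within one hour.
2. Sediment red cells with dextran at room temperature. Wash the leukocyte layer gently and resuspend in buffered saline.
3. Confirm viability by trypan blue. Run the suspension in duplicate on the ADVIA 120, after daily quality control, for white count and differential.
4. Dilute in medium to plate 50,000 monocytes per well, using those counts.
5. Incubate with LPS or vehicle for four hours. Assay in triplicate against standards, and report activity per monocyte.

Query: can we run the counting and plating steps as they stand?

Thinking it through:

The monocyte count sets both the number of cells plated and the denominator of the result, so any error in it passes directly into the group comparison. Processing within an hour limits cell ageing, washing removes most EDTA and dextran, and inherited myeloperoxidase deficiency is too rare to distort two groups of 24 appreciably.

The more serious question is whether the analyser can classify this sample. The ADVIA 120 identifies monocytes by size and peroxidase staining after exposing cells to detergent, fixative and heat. Will neutrophils still hold their peroxidase after step 2? It is stored in granules, and neutrophils readily degranulate when handled. Even gentle dextran isolation could therefore leave some staining weakly enough to enter the monocyte gate, lowering the neutrophil count and inflating the monocyte count.

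Neutrophils outnumber monocytes roughly tenfold, so misreading a tenth of them would double the apparent monocytes. You would plate half the intended number and understate activity per monocyte. If smokers have proportionally more neutrophils, or ones that degranulate more easily, this could create or hide a group difference. Degranulated cells still exclude trypan blue, duplicates repeat the bias, and quality control material never undergoes isolation.

I would not run these steps as written. Take only the total white count from the ADVIA, using its baso channel, which does not depend on peroxidase. Measure each suspension's monocyte fraction by CD45 and CD14 flow cytometry, multiply it by that total, and plate 50,000 monocytes from the result.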